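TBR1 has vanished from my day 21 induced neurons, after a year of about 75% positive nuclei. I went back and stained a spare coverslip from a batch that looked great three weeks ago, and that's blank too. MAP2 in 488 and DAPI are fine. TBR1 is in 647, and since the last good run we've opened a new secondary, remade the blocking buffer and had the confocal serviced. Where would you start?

I'd start with the confocal's far-red channel, then the secondary. A blank coverslip from a good batch points to detection, and normal MAP2 makes the blocking buffer less likely.

Image an old slide that was already stained and bright in 647, or try your blank coverslip on another microscope.

- If the old slide is dark, or the new one glows elsewhere, it's the confocal. Check the 633 or 640 nm laser, dichroic, detector and emission window against an old image's metadata, since servicing can reset configurations. Call the engineer if they match.
- If the microscope passes, suspect the secondary. Check that it matches the primary's host species and isotype, then compare it with a proven secondary.
- If both secondaries fail, try fresh block and a fresh TBR1 aliquot. Check that the block got its Triton, usually 0.1 to 0.3%, because poor permeabilisation can hit nuclear staining hardest.

Keep the blank coverslips, as you can probably reimage or restain them. If you need data meanwhile, move TBR1 to 568, and leave the differentiation as it is.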